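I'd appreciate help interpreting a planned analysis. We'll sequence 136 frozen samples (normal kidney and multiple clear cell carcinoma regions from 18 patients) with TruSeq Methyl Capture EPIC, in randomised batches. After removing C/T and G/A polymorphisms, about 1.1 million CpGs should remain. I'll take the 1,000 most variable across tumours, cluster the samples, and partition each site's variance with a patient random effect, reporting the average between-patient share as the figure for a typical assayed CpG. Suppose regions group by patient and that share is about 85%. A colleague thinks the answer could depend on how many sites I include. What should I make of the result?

I first ask what this variance partition was built for. It comes from measuring traits chosen in advance, and an average describes a wider population only if those traits represent it. Picking the most variable features is a clustering convention that deliberately abandons representativeness. Here I would be keeping under 0.1% of the CpGs, selected on the very variance I then divide up.

How much could that matter? To reach the top, a site needs large swings across many samples, as when it is methylated throughout some patients' tumours and unmethylated in others. Early clonal changes and remaining inherited effects do exactly that, while a change confined to one region barely registers. Most CpGs instead sit near fully methylated or unmethylated in everyone. Their differences of a few percentage points compete with read-sampling noise, roughly four points at 30 reads and 5% methylation, which the model counts as within-patient variance. Their between-patient share could easily be tens of points lower.

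As for my colleague's concern, using 500 or 5,000 sites would probably preserve the clustering and a high share. But those are all the same extreme tail, so that stability would not validate the figure for a typical site.

I would conclude that regions group by patient, and that patient identity explains about 85% of variance at the 1,000 most variable CpGs. The typical assayed CpG will probably show a substantially lower share. To estimate it, I would fit all adequately covered sites, or a random sample, accounting for read depth, and report the median and distribution.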